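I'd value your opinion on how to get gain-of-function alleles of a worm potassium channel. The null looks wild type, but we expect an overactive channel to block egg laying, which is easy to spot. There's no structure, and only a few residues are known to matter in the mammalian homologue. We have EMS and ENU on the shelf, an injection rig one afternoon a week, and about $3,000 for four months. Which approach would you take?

I'd use CRISPR to copy activating mammalian substitutions into the worm gene, since chemical screens would mostly yield other egg-laying genes.

- Choose five or six changes at conserved residues, using AlphaFold to add candidates near the inner helix gate.
- Inject Cas9 protein, guides and oligo templates with a dpy-10 co-marker, about 20 worms per edit. That should fit six afternoons and roughly $2,000.
- Keep heterozygotes, since strong alleles may be lethal when homozygous.

If nothing works by month two, inject error-prone PCR pools of the gene under its own promoter, with a wild-type control for overexpression effects. EMS becomes preferable if injections fail, but plan on tens of thousands of F1s. Treat the parents at about L2, because EMS lesions can take several divisions to become mutations, and older parents, especially adults, can give mosaic F1s that look mutant but don't transmit.

Confirm hits by knocking out the mutant copy, which should restore egg laying.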